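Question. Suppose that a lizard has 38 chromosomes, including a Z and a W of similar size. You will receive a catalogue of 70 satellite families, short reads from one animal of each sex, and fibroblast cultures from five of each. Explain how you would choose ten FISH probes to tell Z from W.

Model answer. The reads measure amount per animal, whereas the goal is a pattern at one place. Summing over places buries local contrasts, and lets individual variation elsewhere pass for a group difference.

Thus autosomal copies can conceal a W block, equal amounts on different arms of Z and W look unbiased, and an autosomal polymorphism can give the highest female/male ratio. Ranking by that ratio would lose good probes and promote false ones.

I would therefore reserve at least five probes for families chosen regardless of bias, including both the most abundant tandem repeats and moderate ones, at roughly 0.1–0.25% of the genome. Up to five would go to families with normalized ratios of at least 2, no male reads, or ratios below 0.75. Abundant ones come first, but rare female-biased ones stay, since they may be W-exclusive. I would then score arm, position, site number and intensity in all ten animals.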